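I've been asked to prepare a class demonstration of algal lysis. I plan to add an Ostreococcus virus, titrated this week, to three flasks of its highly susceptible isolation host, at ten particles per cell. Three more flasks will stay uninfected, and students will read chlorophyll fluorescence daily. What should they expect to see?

A dead stock would be the obvious fear, but the fresh titration rules that out.

I will be judging lysis by one method, and a single method can overlook killing that another reveals. With Ostreococcus, for unknown reasons, strains that stay green in liquid sometimes clear in soft agarose, which makes a flask survey understate host range. That trouble, though, needs a host whose response differs between formats, and it turns up among less susceptible strains. My only strain is the highly susceptible isolation host, on which the formats agree.

So I expect the infected flasks to pale and lose fluorescence while the controls grow. Both formats are needed for surveying other strains, but flasks are enough here. I'll start at about 10^6 cells per ml and have the students plot infected readings divided by control readings.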